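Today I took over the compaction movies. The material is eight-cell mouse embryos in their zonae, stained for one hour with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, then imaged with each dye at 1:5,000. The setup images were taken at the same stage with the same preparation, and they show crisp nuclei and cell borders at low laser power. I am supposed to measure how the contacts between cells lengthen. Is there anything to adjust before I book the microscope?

If these were zygotes, I would consider taking off the zona with acid Tyrode's and resetting the exposure, since that is reported to brighten their SPY labeling a great deal. But these are eight-cell embryos. The reported benefit concerns only the one-cell stage, and later stages have been labeled on this very schedule with no removal described. The borders I need are already clear, and the setup embryos match mine. I will leave the zonae on, keep the existing staining and exposure, and book the session.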